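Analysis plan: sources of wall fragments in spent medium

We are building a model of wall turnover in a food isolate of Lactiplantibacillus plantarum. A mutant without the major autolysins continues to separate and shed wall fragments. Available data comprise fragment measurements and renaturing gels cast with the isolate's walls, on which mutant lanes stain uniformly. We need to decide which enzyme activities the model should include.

Residual hydrolysis will not be set to zero, because normal walls can probably withstand limited cutting without clearing. The enzyme list will first be reassessed on a weaker substrate.

**Substrate.** We will use a penicillin-binding protein mutant of this isolate with a confirmed rise in muropeptide monomers relative to oligomers. Another strain's walls could be less digestible. Cells harvested at OD600 0.3 will be washed and autoclaved. Half will be stripped with trichloroacetic acid and rewashed, since polymer removal can either enable or prevent digestion.

**Detection.** Both preparations and their parental equivalents will be cast separately at 0.2% weight/volume. Parent and autolysin mutant extracts and supernatants will be run, renatured for 72 hours at 37°C (25 mM Tris-HCl, pH 7.5, 0.1% Triton), and stained with methylene blue.

**Decision.** An enzyme enters the model after mass spectrometry, deletion, complementation and solution assays on native and stripped walls.

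**Uncertainty.** The approach rests on one enzyme in another species, so parental gels will test its benefit. The model will retain an unassigned activity even if no band appears.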